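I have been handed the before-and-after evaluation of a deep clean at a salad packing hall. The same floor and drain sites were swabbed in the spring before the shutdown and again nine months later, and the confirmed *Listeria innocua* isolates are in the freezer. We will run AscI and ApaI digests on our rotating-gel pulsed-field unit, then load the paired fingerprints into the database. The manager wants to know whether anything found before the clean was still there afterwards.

What happens to an isolate that never yields a pair? Some *L. innocua* clones give sharp AscI bands and nothing usable with ApaI, and a rotating gel cannot separate fragments that were never produced. If I demand pairs, such a clone vanishes from both sampling rounds. I could declare the clean a success while the hall's main resident is still there.

So every acceptable AscI lane goes into the comparison, and I will match the rounds on that enzyme first. Each ApaI failure gets one more attempt from a fresh plug, beside an isolate I know ApaI cuts. If that control digests, the new plug cuts with AscI and ApaI fails again, I will enter "ApaI non-typeable" as the second half of the pulsotype. I must also confirm that the database keeps those records.

Any before-and-after match resting on AscI alone gets marked, and I will send representatives from both rounds for genome sequencing, since failing alike does not make them identical. Even a confirmed match could mean that the strain was carried back in.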